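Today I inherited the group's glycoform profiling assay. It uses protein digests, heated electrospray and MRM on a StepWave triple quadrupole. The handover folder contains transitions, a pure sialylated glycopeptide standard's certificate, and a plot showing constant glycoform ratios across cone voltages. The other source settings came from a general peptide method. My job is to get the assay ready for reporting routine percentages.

That plot cannot tell me whether sialic acid survives, because drying conditions could strip it equally at every cone setting. I need a direct readout. I will inject the standard and calculate F = D/(D + P), with P the intact area and D the coeluting area for one sialic acid lost. Next I will cross high and low desolvation temperature, gas flow and capillary voltage, replicate the midpoint, and minimize F while keeping enough signal. Capillary voltage probably matters least. The evidence is narrow, so I will also screen cone and offset.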